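Agreement among tests means little when one fault could fool them all.

A fragile drug milled with a carrier can be partly lost, probably through impact heating and shear. Thermal, diffraction and infrared measurements may nevertheless indicate a good product, because depleted powder can resemble properly packaged drug in all three.

On a protein blot, several suppliers' antibodies can highlight the same wrong band, probably because they bind overlapping regions. The real protein may give a fainter band that gets dismissed. Both cases need evidence that escapes the common weakness.

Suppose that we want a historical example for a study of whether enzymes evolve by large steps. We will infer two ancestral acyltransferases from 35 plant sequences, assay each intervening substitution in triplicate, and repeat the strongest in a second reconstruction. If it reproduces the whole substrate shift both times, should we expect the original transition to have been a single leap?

Both confirmations descend from the same sample, so an error introduced there would survive both.

- The powder tests match the activity assays, which can succeed without verifying what was really present.
- The overlapping antibodies match the two reconstructions, which share 35 sequences.
- The neglected faint band matches a weaker substitution that may be the true cause.

The direction of error comes from how reconstruction works. Powerful residues may evolve repeatedly, and sparse sampling can combine those later gains into one ancient change. We could therefore overstate the historical step with a substitution absent from that branch, even with correct ancestral phenotypes.

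Expect evidence of sufficiency only. To learn the history, gather all usable homologs, especially early-branching descendants and close outgroups. Re-estimate the tree and ancestors, relist the substitutions, and count independent origins. Measure revised candidates alone and together in the revised older ancestor, and claim a leap only if the large-effect change keeps its place.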